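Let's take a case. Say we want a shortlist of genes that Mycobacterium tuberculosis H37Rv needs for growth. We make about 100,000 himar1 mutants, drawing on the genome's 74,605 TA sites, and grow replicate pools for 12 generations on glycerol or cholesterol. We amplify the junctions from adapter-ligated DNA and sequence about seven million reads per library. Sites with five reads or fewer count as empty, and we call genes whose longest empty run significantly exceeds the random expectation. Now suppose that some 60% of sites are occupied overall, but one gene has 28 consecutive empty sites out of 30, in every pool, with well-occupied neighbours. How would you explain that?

Let's start with chance. If 60% of sites are occupied, each is empty with probability 0.4, and 28 in a row has a probability of about 7 in a trillion. Even allowing for roughly 75,000 starting positions, we would expect fewer than one such run per million genomes, assuming independent sites.

But could this stretch simply resist transposition? Himar1 does disfavour certain sequences around a TA, and replicate pools would share that bias. Those poor sites are a scattered minority, though. Even if we discard a generous quarter of the run, 21 empty sites still give only about four chances in a billion. We would need near-complete regional protection that happens to fit this gene while sparing its neighbours. That is possible, but much less likely than selection against the mutants.

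We might also lose reads if the gene were repetitive or extremely GC-rich, as some PE_PGRS genes are. That would have to erase junctions across almost the whole gene, and nothing given points to such a sequence. A look at its mappability would readily expose that exception.

So our reading is that the gene is required for growth under these conditions and belongs on the shortlist. Insertions occurred, but the mutants died or grew too poorly to be counted. The two occupied sites probably lie at an end, most plausibly the 3′ end, where disruption can leave a working protein. Because the gap appears on both glycerol and cholesterol, we infer a general in vitro requirement, with the mutants probably already lost during library outgrowth.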